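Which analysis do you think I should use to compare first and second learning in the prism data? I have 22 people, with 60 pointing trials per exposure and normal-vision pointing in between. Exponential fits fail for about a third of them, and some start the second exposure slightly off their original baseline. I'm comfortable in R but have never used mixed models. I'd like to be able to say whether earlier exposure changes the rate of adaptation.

I would use a paired comparison of early error reduction, without individual curve fits or a mixed model. Dropping the third whose fits fail would bias the sample, and this approach keeps all 22 people.

For each exposure, subtract the mean of the last ten or so normal-vision trials immediately before it, signing errors so that the prism direction is positive. Then average trials 2 to 10, fixing that window before comparing exposures. Prism errors fall quickly, so a much longer window dilutes the difference. Run t.test(second, first, paired = TRUE) and report the difference with its confidence interval, alongside the group curves and each person's pair of values.

Smaller early errors could reflect either a head start or faster learning, so compare trial 1 as well. If initial errors match and the curves then separate, you have good evidence for a faster rate. If they differ, compare the drop from trial 1 to the early average, bearing in mind that single trials are noisy and larger errors leave more room to improve. Also report the baseline shift and check that the conclusion holds without subtracting it, since subtraction removes the offset but not any lingering adaptation.

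For an actual rate constant, or if starting errors clearly differ, fit the group mean curve for each exposure with nls(error ~ SSasymp(trial, Asym, R0, lrc)), numbering trials from zero. This estimates start, plateau and rate separately, with exp(lrc) giving the rate. Resample participants 2,000 times, keeping each person's two exposures together, and refit to get a confidence interval for the difference in lrc. Group curves usually fit much more reliably. A nonlinear mixed model is worth learning mainly if you need individual rates or covariates.

When writing up, note that faster relearning can include a remembered aiming strategy, so it doesn't by itself show faster sensory realignment. Likewise, a nonsignificant difference argues against a meaningful change only if its interval is narrow. If relearning is slower or smaller, the normal-vision pointing in between could contribute, because practice with accurate feedback can dampen later implicit adaptation to cursor rotations. That may not hold for prisms, but before attributing a reduction to the earlier exposure, you would want a control group given the same total normal-vision practice before their first exposure.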